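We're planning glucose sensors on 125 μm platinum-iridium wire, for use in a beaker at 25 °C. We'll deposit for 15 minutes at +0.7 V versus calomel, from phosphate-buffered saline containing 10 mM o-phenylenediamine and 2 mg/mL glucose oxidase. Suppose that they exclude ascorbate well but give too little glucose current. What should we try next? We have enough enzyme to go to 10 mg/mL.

You are relying on a growing layer to pick up an active ingredient from solution. In such a process, the amount captured may depend more on how the layer forms than on how much ingredient is offered. A tight layer shows only that growth closed the gaps.

Your good ascorbate result would therefore leave the dilute monomer untested as the reason for the weak signal. Adding enzyme could use up your stock, and you might then blame a perfectly good batch of protein.

Raise the monomer first. Active glucose oxidase loading can depend heavily on it, and a higher enzyme-to-monomer ratio is no guide. Sensitivity at 300 mM can be around fifty times that at 10 mM, with much the same barrier, possibly because precipitating polymer carries enzyme with it. At 300 mM, 1 mg/mL can work as well as 5 mg/mL.

Not every laboratory finds this trend, so make several wires at 300 mM beside several at 10 mM, keeping your 2 mg/mL. Calibrate toward glucose saturation, and divide each wire's glucose slope by its hydrogen peroxide slope. Good sensors give about 2%. If loading is the trouble, both that ratio and the maximum current should rise with the concentrated bath.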